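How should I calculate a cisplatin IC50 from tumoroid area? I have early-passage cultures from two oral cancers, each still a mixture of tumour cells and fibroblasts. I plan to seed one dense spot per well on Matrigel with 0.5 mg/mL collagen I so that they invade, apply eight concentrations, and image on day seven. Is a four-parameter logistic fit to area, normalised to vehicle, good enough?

The fit is fine, but change the gel first. Your fibroblasts can contract collagen and ruin the gel around day five, shrinking areas, including your vehicle reference, regardless of killing. Spot onto pure 4 mg/mL Matrigel instead. To get invasion, feed equal volumes of complete Endothelial Cell Growth Medium 2 and filtered medium conditioned by cancer-associated fibroblasts. This recipe has had little testing, so confirm that untreated gels from both patients stay intact through day seven. Then divide each area by that patient's vehicle mean and fit against log concentration.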